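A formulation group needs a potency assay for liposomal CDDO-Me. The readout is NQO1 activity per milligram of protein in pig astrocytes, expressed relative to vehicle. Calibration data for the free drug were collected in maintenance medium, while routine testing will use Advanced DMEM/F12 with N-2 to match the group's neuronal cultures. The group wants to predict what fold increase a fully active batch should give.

Measure vehicle activity in both media first, because the prediction depends on their ratio. Call the maintenance value V and the test value BV, where B is the baseline shift.

Suppose that full Nrf2 activation gives a fixed maximum activity, M. A fully effective dose then yields F₀ = M/V in maintenance medium. In the test medium, it yields

F = M/(BV) = F₀/B.

As the medium raises the baseline toward M, B approaches F₀ and F approaches 1. A perfect batch then looks inert. Replicate number appears nowhere in this expression, so adding wells cannot recover the response. Only lowering B can.

Advanced DMEM/F12-based medium can raise B in human astrocytes without neurons, cAMP or GDNF, which makes the base the first thing to change. That evidence is limited, and both its relevance to pig cells and the fixed ceiling need checking.

Accordingly, apply vehicle or 10 nM free CDDO-Me for about 30 hours in both media and in Neurobasal with B-27, keeping readings within the linear range. Confirm that Nrf2 siRNA, but not control siRNA, removes any baseline rise. Adopt a medium with B near 1 and F near F₀, and set batch limits there.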